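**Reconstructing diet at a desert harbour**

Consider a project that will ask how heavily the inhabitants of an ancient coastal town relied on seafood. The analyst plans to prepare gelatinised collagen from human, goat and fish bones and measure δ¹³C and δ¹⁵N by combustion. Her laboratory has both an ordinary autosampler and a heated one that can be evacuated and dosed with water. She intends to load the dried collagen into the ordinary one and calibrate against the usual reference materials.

Her plan is sound. The heated autosampler matters when collagen is analysed for δ²H, because some of its hydrogen trades places with hydrogen in water. In that work, two hours of online equilibration at 60°C after evacuation gives about 6% exchange in gelatinised desert bone collagen, against the often quoted 17–25%. The figure is not consistent across laboratories, so hydrogen analysts should determine it on their own equipment.

This project measures only carbon and nitrogen. Swapping hydrogen atoms changes neither isotope ratio, and the standard procedure applies.

1. Clean and demineralise the bone, remove humic contaminants if necessary, and gelatinise, filter and freeze-dry the collagen. Record the yield.
2. Weigh portions into tin capsules at the mass the instrument requires, commonly 0.5–1 mg. Include duplicates to estimate precision.
3. Distribute reference materials through the run. At least two should bracket the expected isotope values, and a separate collagen standard should serve as an independent check.
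4. Combust the samples in the elemental analyser. Its trap removes water, and the nitrogen and carbon dioxide are separated before they enter the mass spectrometer.
5. Check blanks and drift, then normalise δ¹³C to VPDB and δ¹⁵N to AIR.
6. Calculate the atomic C:N ratio as (%C / %N) × (14 / 12). Set aside extracts outside about 2.9–3.6, along with those of very low yield or low carbon and nitrogen content, since degradation and contamination can alter both isotope values.
7. Compare the people with the goats and fish, allowing for enrichment between diet and consumer. Seafood generally raises both values, but aridity can raise δ¹⁵N on land and C₄ plants raise δ¹³C, which makes the local animals essential.

Equilibrating with water would consume collagen and instrument time without improving either measurement. The analyst should load the ordinary autosampler and proceed as planned.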